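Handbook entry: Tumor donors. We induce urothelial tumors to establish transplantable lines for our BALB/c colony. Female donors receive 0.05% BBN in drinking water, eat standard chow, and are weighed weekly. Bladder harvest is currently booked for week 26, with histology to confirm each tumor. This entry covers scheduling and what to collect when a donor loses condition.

1. Move harvest to about week 17 and monitor from the first month, because deaths before week 20 are common.
2. In declining donors, suspect invasive carcinoma of the renal pelvis or ureter first. Expect it in nearly nine tenths of evaluable females by weeks 17–20, and bladder cancer in under a fifth.
3. Section both kidneys, both whole ureters, and the bladder, even from dead donors, because bladder sections alone miss most tumors.
4. Keep the chow constant, since diet can change tumor site.
5. Pilot this schedule, because the supporting evidence is limited.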